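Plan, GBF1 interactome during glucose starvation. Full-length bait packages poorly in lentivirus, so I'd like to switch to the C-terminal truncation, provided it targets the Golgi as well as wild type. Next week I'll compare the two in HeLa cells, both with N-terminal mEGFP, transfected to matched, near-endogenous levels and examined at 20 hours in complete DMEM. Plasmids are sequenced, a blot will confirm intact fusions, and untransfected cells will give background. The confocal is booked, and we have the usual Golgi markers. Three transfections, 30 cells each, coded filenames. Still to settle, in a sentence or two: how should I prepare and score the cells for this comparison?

My default would be to fix, permeabilize, stain for GM130 and count cells with Golgi fluorescence. But GBF1 is a peripheral protein that exchanges rapidly between membranes and a large cytosolic pool, and that partition is exactly what I need to measure. Formaldehyde acts slowly relative to the exchange, while methanol or detergent can remove soluble protein. A weakly bound truncation could lose its Golgi signal during fixation, or look deceptively enriched once the cytosol is depleted, though results on this differ between labs. Processing both constructs identically would not cancel that risk, because they may be retained differently. Since both already carry mEGFP, I can avoid it by imaging them alive.

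Brightness could argue against that, as near-endogenous expression will be dim. Still, I need only one short acquisition per cell, so bleaching should be minor, and the untransfected cells give me the autofluorescence to subtract. Those low, matched levels also make saturation of Golgi binding sites unlikely. Endogenous GBF1 might help recruit the truncation through the retained N-terminal dimerization region, but it will also be present in the interactome cells, so that does not justify a knockdown for this decision.

Scoring matters more. A yes-or-no call would pass a construct with half the normal enrichment, and a correlation coefficient would say little about how much is bound. I need an intensity ratio, with the Golgi outlined independently of the GFP so that poorly targeted cells are measured fairly.

I will image the cells live at 37°C in complete DMEM under CO₂, in glass-bottom dishes, with a weakly expressed red Golgi marker and identical acquisition settings. On the coded files I will divide background-subtracted mean GFP within the marker mask by that in nearby cytoplasm, then compare the constructs using the three transfection means. I am fairly sure this will expose any targeting loss large enough to rule out the shorter bait in fed cells.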